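Large spontaneous signals at an overexcitable fly synapse are easily misread as large packets of transmitter. Probably several ordinary packets are released at once, and using that signal as the unit undercounts the packets in a nerve impulse.

Likewise, caffeine-stressed dental biofilms resist being shaken apart, probably because the bacteria grip their matrix more firmly. Each remaining lump should grow as one colony, concealing survivors. Both measurements mistake a group for one of its members.

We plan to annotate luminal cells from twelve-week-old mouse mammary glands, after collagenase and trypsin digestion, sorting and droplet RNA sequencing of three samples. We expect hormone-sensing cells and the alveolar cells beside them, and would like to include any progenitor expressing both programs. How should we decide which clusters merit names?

These units begin fastened together, and incomplete separation yields fewer objects with more in each. An attached pair is the biofilm lump, and its summed RNA is the oversized synaptic signal. Because the partners differ, it also imitates the progenitor being sought.

Persistent junctions probably explain why epithelial doublet estimates can near 30% in sorted samples, so the rate predicted from loading cannot clear a mixed cluster. Test it, sample by sample, against an equal blend of its parents' mean normalized profiles. Label it putative doublets if correlation reaches 0.99, counts exceed both parents', DoubletFinder calls accumulate and no marker distinguishes it. Otherwise keep it, and confirm co-expression in situ before naming it.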